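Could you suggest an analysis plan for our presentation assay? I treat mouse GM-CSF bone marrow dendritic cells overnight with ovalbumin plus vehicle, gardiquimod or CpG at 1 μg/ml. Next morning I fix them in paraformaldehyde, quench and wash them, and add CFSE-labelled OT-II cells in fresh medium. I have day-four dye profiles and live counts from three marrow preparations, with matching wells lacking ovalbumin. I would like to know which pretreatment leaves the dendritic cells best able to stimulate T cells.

You can compare these wells directly. The design that needs more care has living GM-CSF dendritic cells sharing a well with T cells and a TLR7 or TLR9 agonist. Those dendritic cells release both nitric oxide and prostaglandin E2, which suppress division, and it takes L-NMMA together with indomethacin to uncover the stimulation. Yours are fixed and washed before the T cells arrive. They cannot keep making either mediator, and the overnight medium is gone, so the inhibitors would have nothing useful to do.

1. Gate on live, single CD4 cells, and set the undivided peak from the wells lacking ovalbumin.
2. Calculate the number of live, divided cells in each well.
3. Within each marrow preparation, divide the value for agonist plus ovalbumin by that for vehicle plus ovalbumin.
4. Compare those ratios, treating the three preparations as your replicates.

Describe the result as the stimulatory capacity of the cell surface at the time of fixation. Fixed cells do not secrete cytokines either, so a claim about adjuvant strength would need immunised mice.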